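MITOL crosses the outer mitochondrial membrane four times, yet some of it can appear among the soluble proteins once cells are broken and spun. One possible explanation is that an extracting enzyme stays active in the tube. The mitochondrial share consequently reads too low.

Sole sperm, likewise, lose motility during a few minutes spent undiluted, probably because urine collected with them triggers them prematurely. The reading then undersells the fish. The mechanisms differ, but both samples carry within them the means of further change.

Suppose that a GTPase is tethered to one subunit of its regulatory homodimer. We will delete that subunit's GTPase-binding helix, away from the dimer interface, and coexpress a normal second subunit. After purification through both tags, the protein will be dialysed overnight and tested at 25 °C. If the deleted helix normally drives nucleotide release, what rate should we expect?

Match the parts before predicting.

| Case | Starting form | Interval | Later form |
|---|---|---|---|
| MITOL | Membrane-bound | Fractionation | Soluble |
| Sperm | Resting | Transfer | Probably spent |
| Complex | Mixed dimer on GTPase | Dialysis and assay | Free wild-type dimers |

An intact mutant should be slow. However, losing this partner contact can release the untethered subunit, whose homodimers may stimulate the GTPase from solution. The rate could therefore approach wild type, falsely suggesting a dispensable helix, although the size of the bias cannot be predicted.

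Replace the overnight dialysis with cold gel filtration of early, stoichiometric fractions, and assay promptly beside the wild type and the reciprocal and double deletions. Test each by size exclusion with multiangle light scattering at 25 °C. A high rate shows that a helix is unnecessary only if its construct remains one species of the expected mass.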